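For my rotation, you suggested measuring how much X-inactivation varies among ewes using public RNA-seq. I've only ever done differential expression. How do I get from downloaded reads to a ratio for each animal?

You find SNPs where each ewe is heterozygous on the X, count the reads carrying each allele, and estimate how far the split departs from 50:50. Each cell silences one X, so a tissue with a 70:30 mix of cells gives about 70:30 at most X-linked genes.

Start with about ten ewes from one study and tissue, ideally with 30 million read pairs each. Confirm sex from XIST and Y gene expression, and avoid pooled samples. Align to the Rambouillet reference with STAR in two-pass mode, mark duplicates, then run GATK SplitNCigarReads and HaplotypeCaller. If DNA genotypes exist, use those instead, because very skewed animals look homozygous in RNA. Realign with STAR's WASP option and keep the passing reads to remove bias towards the reference allele, then count with ASEReadCounter.

Keep biallelic SNPs with at least 20 reads and at least three for each allele, preferably ones already catalogued in sheep. Remove the pseudoautosomal region, XIST and genes that stay balanced in otherwise skewed ewes, as these probably escape inactivation. Take the best-covered SNP per gene and require about ten genes per animal.

You won't know which alleles share a chromosome, so the ratio runs from 0.5 to 1. The trap is simply averaging the larger fraction, since at 20 reads a perfectly balanced ewe scores about 0.59. Instead, fit a folded beta-binomial by maximum likelihood, which allows for sampling noise and either allele being the favoured one. It takes a few lines of R with VGAM and optim, and bootstrapping over genes gives a confidence interval.

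For every sample, including when you scale up, run the same calling, filtering and fit on the two autosomes closest in size to the X. Some public samples are imbalanced there too, possibly from mixed samples or a poor library, so even a tight X estimate may not reflect inactivation. Check that most autosomal estimates fall between 0.50 and 0.60, and drop a sample if either reaches 0.60, since keeping it can inflate your variation. Then plot the remaining X ratios by study, counting each animal once. Their mean squared distance from 0.5 is your measure of variation.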